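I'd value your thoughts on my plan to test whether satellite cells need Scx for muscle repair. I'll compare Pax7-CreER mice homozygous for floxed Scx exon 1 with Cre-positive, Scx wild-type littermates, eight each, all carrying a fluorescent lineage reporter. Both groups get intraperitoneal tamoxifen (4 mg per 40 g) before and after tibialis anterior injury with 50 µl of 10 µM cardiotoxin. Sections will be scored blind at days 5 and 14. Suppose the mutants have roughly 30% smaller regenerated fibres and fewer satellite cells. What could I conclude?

Let's draw the two groups side by side. Both carry Pax7-CreER, receive tamoxifen and get the same injury. Any cost of tamoxifen, Cre activity or disrupting one Pax7 allele therefore falls on both, and the difference left between them is the floxed Scx gene.

Our first worry might be incomplete excision. Each cell must lose two copies, and the reporter can recombine more readily than the target, so a fluorescent cell is not guaranteed to be null. Cells that escape could also expand during repair. But which way does that push us? Intact cells make the mutant look more like the control. That would matter greatly if we saw no difference, but it cannot create a 30% deficit. Dosing before and after injury should keep escape modest, and at worst we are underestimating the effect. Measuring deletion in sorted reporter-positive cells would tell us by how much.

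Next we might ask whether the floxed allele impairs Scx in tendon or connective tissue even without Cre, since only our mutants carry it. It would have to be substantially defective to shrink regenerated fibres this much. That is unlikely for a conditional allele in mice with normal tendons and gait, and similar fibre sizes in the uninjured legs would make it less likely still.

So we can conclude that Scx is needed in the Pax7 lineage for normal regeneration and for normal satellite cell numbers after injury. Fibres still form, so we have shown impaired repair, without establishing an absolute requirement. Because descendants inherit the deletion, Scx could be acting in satellite cells, myoblasts or young fibres, and these measurements don't separate proliferation, survival, fusion and self-renewal. A deficit at both days 5 and 14 shows that the impairment lasts at least two weeks, and EdU and cell death staining at around days 3 to 5 would begin to explain it.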